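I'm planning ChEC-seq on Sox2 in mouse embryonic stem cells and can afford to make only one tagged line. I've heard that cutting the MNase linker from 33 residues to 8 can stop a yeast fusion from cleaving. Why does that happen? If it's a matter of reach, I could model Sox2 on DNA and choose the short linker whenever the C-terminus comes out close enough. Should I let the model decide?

No, because the cause has not been established. In budding yeast, Abf1 and Reb1 keep essentially the same patterns with either linker. The expectation that Rap1 loses detectable cleavage with 8 residues, despite cutting strongly with 33, comes from bench experience. Its C-terminus may lie too far from DNA, but the short fusion could instead be unstable or faulty. A model placing the Sox2 terminus near DNA would therefore not clear your construct. That such a loss can occur in yeast is reason to take the precaution in mouse cells.

Choosing the short linker would require sequence-verified long and short lines, plus a free nuclear MNase control expressed at least as highly. You would compare their DNA on a gel before and 2.5 minutes after adding calcium, and accept the short fusion only if it smeared more than free MNase.

With one tagged line you cannot make that comparison. Build Sox2 with the 33-residue linker, including its triple FLAG tag, and run your time course alongside free MNase.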